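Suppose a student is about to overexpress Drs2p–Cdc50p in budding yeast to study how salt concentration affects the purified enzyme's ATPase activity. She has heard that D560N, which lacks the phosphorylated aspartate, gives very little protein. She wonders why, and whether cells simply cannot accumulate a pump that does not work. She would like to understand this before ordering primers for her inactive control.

She should order primers for E342Q, which provides an inactive complex at full yield, and she can do so without an explanation for D560N.

**1. Why does D560N give so little protein?**

The cause is unknown. The shortage is already present at the level of expression, affects both Drs2p and Cdc50p, and carries through to a very low purified yield. Her suggestion that inactivity is enough to explain it does not hold. E342Q, which changes the glutamate in the DGET dephosphorylation motif, is also inactive, and it purifies with Cdc50p at wild-type levels. Yeast can therefore accumulate a nonworking form of this pump.

**2. Why does the shortage matter if the control is meant to do nothing?**

The control should resemble the wild-type sample in everything except catalysis. From a normal culture, a given volume of D560N eluate holds far less complex, so a low reading could reflect missing protein as well as the mutation. D560N would be worth the trouble, at a matched protein amount, if she needed a control unable to form a phosphoenzyme, since E342Q retains the phosphorylation site. Measuring ATP turnover at different salt concentrations imposes no such requirement.

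**3. What should she do, from construct to assay?**

First, she should introduce E342Q into a plasmid that expresses both Drs2p and Cdc50p, and verify the sequence. Second, she should grow and induce the same culture volume as for wild type. Third, she should purify the two by the same procedure, expecting similar amounts of both subunits. Fourth, at each salt concentration, she should assay equal amounts of each complex with and without the activating lipid PI4P, always including phosphatidylserine.

Finally, she should subtract the rate without PI4P from the rate with it. The mutant sample will have a background that is independent of PI4P, probably from another ATPase in the preparation, but no detectable PI4P-dependent activity. She should plot the subtracted rates against salt concentration, with E342Q as her negative control.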